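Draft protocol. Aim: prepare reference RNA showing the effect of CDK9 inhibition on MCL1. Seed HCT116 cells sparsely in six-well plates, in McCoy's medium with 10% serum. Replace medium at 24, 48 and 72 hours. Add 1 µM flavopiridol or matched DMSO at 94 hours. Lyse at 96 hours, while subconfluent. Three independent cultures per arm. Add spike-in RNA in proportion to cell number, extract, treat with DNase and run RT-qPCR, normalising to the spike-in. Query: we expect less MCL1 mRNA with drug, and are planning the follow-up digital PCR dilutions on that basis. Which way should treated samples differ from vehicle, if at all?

The expectation of less MCL1 mRNA rests on transcription being blocked, the existing message decaying within the treatment window, and the normalisation preserving that loss.

Flavopiridol inhibits CDK9 and prevents paused RNA polymerase II from entering productive elongation. Partial inhibition can allow some genes to rebound as P-TEFb is released from its inactive complex, but 1 µM should suppress elongation broadly, even in 10% serum. The drug remains present until lysis, so there is no recovery period. MCL1 mRNA is short-lived, with a half-life on the order of an hour or two, which makes two hours long enough for a clear decline.

The culture history could matter if it left the cells starved, arrested or in the middle of a serum response. Daily feeding and subconfluence argue against the first two. The last medium change comes 22 hours before dosing, so any acute induction of MCL1 by fresh serum should have subsided, and both arms share that history. Apoptosis could distort recovery, but extensive loss of HCT116 cells within two hours is unlikely.

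Normalisation could hide the effect if the reference fell along with the target. An external RNA added in proportion to cell number avoids that problem, and so short an exposure leaves little time for cell size or number to diverge. DNase treatment limits any genomic background that might flatten the difference.

Treated samples should therefore, with high confidence, contain less MCL1 mRNA per cell than vehicle samples. A fall of roughly twofold to fourfold is a reasonable planning estimate, although the size is less certain than the direction. The protocol can proceed as drafted, with the RT-qPCR values setting the final digital PCR dilutions.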